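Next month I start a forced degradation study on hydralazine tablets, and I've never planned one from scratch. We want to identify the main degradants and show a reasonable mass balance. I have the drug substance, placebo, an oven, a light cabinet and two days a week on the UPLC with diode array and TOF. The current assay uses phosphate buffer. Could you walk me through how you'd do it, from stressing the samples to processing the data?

First replace the phosphate with 10 mM ammonium formate, pH 3, using an aqueous-compatible C18 and 2 to 60% acetonitrile.

Stress substance, tablets and placebo alongside controls, aiming for 5 to 20% loss. At 1 mg/mL, try 0.1 M HCl at 60°C, and 0.01 M NaOH and 0.3% peroxide separately at room temperature, sampling at 1, 6, 24 and 72 hours. Give solids two weeks at 70°C, dry and humid, plus ICH Q1B light exposure.

Adjust aliquots to pH 3 and freeze, but run peroxide samples fresh. Avoid acetone and aldehydes, which react with hydralazine.

Calculate mass balance by UV with response factors, aiming for 95 to 105%. Use the TOF to identify peaks that grow relative to controls, looking for phthalazine, phthalazinone and, if lactose is present, its adducts.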